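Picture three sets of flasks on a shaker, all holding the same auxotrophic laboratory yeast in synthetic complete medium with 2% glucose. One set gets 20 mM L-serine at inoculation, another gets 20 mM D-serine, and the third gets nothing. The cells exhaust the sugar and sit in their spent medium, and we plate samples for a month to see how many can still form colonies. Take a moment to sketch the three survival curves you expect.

Many of you have drawn D-serine on top of the untreated line. Move it to the middle, with L-serine lasting longest. Your drawing would suit 5 mM, but from about 10 to 30 mM, D-serine gives a roughly constant benefit while the benefit of L-serine keeps climbing.

You probably reasoned that the mirror image cannot stand in for the nutrient, which is correct. You might add that at 10 mM it does not soften acidification as L-serine does. But crossing off the mechanisms we know leaves all those we haven't thought of. To learn whether something affects survival, we must measure survival.

So run matched doses from 5 to 30 mM and always keep untreated flasks. Subtract the untreated mean lifespan from each isomer's mean to get its benefit, and subtract D from L to get the stereospecific advantage. Put confidence intervals on all three. Test pathway deletions against their own baselines, starting where only L works and moving upward, because dependence can fade with dose.

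Finally, this ordering is known from just one strain and medium. Change either, or buffer the cultures, and you must establish it again.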